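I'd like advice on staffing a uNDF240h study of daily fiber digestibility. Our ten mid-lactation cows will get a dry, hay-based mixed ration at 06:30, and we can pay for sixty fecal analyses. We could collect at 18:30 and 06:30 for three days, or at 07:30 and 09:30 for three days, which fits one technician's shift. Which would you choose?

Look at how each pair is spread across the day. Two readings of a repeating cycle help most when their errors oppose each other. Taken close together, they mostly make the same error twice.

Your single-shift option samples one and three hours after feeding. Both fall where fecal marker runs low, probably owing to uneven movement of digesta. You would likely understate NDF digestibility by around one to three points and undervalue the forage.

Choose 18:30 and 06:30. In cows given a dry ration each morning, uNDF240h and calculated digestibility are generally lowest for four hours from delivery and close to their highest at twelve. Take the morning sample as the feed goes out and average it with the previous evening's, so the extremes should roughly offset. If evening work proves impossible, take one daily sample at 14:30, eight hours after feeding.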